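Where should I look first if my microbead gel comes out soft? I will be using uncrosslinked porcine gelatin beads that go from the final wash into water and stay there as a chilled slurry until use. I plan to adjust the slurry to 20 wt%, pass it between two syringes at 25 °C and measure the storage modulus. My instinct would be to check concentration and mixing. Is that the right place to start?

A low modulus arises either because the mixture cannot form a stiffer gel or because it has not yet done so when you measure. One cause of the latter is drying under high vacuum, which makes uncrosslinked porcine type A beads wet slowly and so delays gelation. People using powder avoid that by air-drying it, or by soaking vacuum-dried beads for an hour before mixing.

Your beads stay in water from the final wash onward. There is no dry powder to rehydrate, so that cause is ruled out and an extra soak has no wetting delay to correct.

Your instinct is right. Confirm the slurry's actual solids content, since water carried over with the beads can leave you below 20 wt%, and resuspend it evenly before sampling. Check that bead size is consistent between batches. Expel trapped air, and use the same number and pace of mixing cycles every time. Treat a soft gel as a formulation or mixing problem, starting with the concentration.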